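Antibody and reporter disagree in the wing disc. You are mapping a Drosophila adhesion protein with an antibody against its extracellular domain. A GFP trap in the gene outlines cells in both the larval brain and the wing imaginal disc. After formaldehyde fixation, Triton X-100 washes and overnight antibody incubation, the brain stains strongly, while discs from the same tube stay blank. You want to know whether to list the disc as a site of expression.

Most people first add more antibody, then blame the reporter because the brain stained. However, fixing first can hide a protein in just one tissue. Basigin behaves this way, staining in larval neurons while going undetected in epidermis unless the antibody precedes fixation. That evidence is qualitative and rests on one antibody, so treat the following as a test.

1. Cover freshly dissected, unfixed discs with primary, initially 1:100 in detergent-free saline, for 15 minutes at room temperature. This order is the main change.
2. Give three 3-minute PBS rinses, then immediately fix for 18 minutes in 4% paraformaldehyde.
3. Wash, permeabilize, block, add secondary, wash again and mount.
4. Run fixed-first and no-primary discs in parallel, imaging them identically. Try each order with Triton and with Tween-20, starting at 0.3%. Rat anti-Basigin reportedly needs Tween, but your antibody may differ.

Live staining that matches the trap supports disc expression, and knockdown can check specificity. Another blank remains inconclusive, since antibody cannot reach intracellular protein or sealed surfaces in living tissue.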